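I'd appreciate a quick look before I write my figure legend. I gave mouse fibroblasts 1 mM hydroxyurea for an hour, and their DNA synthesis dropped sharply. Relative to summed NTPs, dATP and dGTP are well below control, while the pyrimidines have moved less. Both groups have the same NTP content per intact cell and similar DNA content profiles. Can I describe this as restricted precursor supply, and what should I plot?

A hasty ratio can falsely suggest depletion when NTPs rise, just as raw amounts can when cells die. Either could conceal accumulation under a drug that spares ribonucleotide reductase. Your NTPs per intact cell are unchanged, however, so your ratios stand, and hydroxyurea inhibits the class I enzyme that mouse cells use.

Go ahead and report restricted supply. For each of the four dNTPs, plot treated dNTP/ΣNTP divided by the control value, and tabulate absolute amounts. Individual patterns vary between labs, so check yours across biological replicates.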